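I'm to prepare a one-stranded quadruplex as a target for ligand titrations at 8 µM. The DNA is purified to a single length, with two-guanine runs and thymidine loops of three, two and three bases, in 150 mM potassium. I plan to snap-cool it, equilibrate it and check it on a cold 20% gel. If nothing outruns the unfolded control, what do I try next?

People would blame synthesis by-products, but the purification covers those. What bothers me is having only one coordinate as my test, since distinct molecules can land together and take the expected label. In polyploid genotyping, a related locus can give a PCR band of just the right size and be scored as the intact allele. My equivalent would be labelling a slow band "dimer", then spending weeks trying to break up a monomer.

Anticlockwise chairs lag behind unfolded DNA through loop topology alone, and the sparse evidence points to that fold for my loops. So my next move is counting strands. I'll melt and cool at 8 µM, 295 nm and 0.2°C per minute, hoping for no hysteresis. Then I'll seek eight imino peaks, several above 12.0 ppm, lost immediately in D2O. Extra multimer peaks at 400 µM won't condemn my dilute target. I'll cut DNA and potassium tenfold, separately, and see whether the monomer set takes over.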